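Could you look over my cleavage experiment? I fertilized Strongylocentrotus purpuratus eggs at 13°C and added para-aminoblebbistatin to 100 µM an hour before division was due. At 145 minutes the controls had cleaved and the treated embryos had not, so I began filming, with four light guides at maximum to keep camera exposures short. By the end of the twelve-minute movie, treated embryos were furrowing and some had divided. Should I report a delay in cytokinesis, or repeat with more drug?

The furrows appeared just after you switched on four light guides at maximum. That much white light can undo a 100 µM block in 5–7 minutes with the drug still present, despite its reputation for photostability. You probably filmed a recovery, so the movie justifies neither reporting a delay nor raising the dose.

Repeat at 100 µM with the culture in a dark incubator. At 145 minutes, remove two small samples. Put one under your filming lights for 5–7 minutes and leave the other covered. Measure the water temperature and keep the two matched, because drug inactivation is only inferred and heating may contribute. Then score furrowing and completed division separately. If only the lit sample cleaves, your illumination explains the movie.

To document the arrest itself, take a fresh 200–300 µL at each time point, photograph it quickly in dim transmitted light, and discard it. Elongation or a slight waist about 20–30 minutes after the controls divide is normal in blocked embryos, as is the later appearance of two nuclei.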